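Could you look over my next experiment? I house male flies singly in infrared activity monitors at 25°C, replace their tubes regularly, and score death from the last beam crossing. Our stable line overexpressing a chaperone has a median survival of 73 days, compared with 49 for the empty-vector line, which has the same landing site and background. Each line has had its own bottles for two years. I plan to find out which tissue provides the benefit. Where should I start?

Start with the empty-vector line, because 73 days is normal and 49 is suspiciously short. Nora virus is common, easily missed, and passed through feces, so your males could have caught it before entering their tubes. Matched genetics cannot prevent that, and an infected control can make its partner seem roughly 30–60% longer-lived. That range rests on thin, correlational evidence, so check your own lines.

First, run Nora RT-qPCR on flies at least three weeks old from each, with a positive control and host reference gene. Ideally, cover Drosophila A, C, and sigma viruses too.

If either line is positive, soak embryos of both in 3% bleach for three minutes, then rinse twice in distilled water for a minute each. This will not clear sigma. Supply cultured commensals, and never borrow used food from untested flies.

Allow two generations, confirm that the descendants are negative, and handle them separately. Run three independent monitor cohorts, checking aged flies from each for reinfection.

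If the gap closes, suspect a removable agent. If it holds, test an independent transgenic line before exploring tissues.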